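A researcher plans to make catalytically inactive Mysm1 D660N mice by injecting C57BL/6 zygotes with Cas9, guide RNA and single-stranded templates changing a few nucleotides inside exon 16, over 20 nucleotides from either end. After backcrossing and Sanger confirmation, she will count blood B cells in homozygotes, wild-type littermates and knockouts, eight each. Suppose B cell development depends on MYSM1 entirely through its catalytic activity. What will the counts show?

The D660N substitution disables the deubiquitinase active site while leaving the rest of MYSM1 in place. If B cell development depends on MYSM1 entirely through catalysis, an inactive protein is no more useful to that lineage than an absent one. Homozygotes should therefore have the same developmental defect as knockouts, which produce very few B cells.

One might wonder whether the nucleotide changes could also disturb splicing of exon 16, lowering the amount of correct messenger RNA and producing a deficiency for another reason. The edits lie more than 20 nucleotides from either boundary, well clear of the exonic bases that form part of the splice sites. They would have to create an efficient cryptic site or destroy an essential splicing enhancer. That can happen, but it is uncommon for a few internal substitutions, and nothing here points to it. It would also have to remove most of the correct transcript to mimic a knockout, since a single functional allele supports broadly normal B cell production. Most decisively for this prediction, the correctly spliced transcript already encodes an inactive enzyme. Under the stated assumption, making less of it would leave the counts essentially unchanged.

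Backcrossing reduces the chance of carrying unrelated Cas9 mutations, Sanger sequencing confirms the intended allele, and wild-type littermates provide a matched baseline. The expected deficit is much larger than normal variation in blood counts, so eight animals per group should show it clearly.

The D660N homozygotes will have severely reduced blood B cell counts, similar to those of the knockouts and far below those of their wild-type littermates.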